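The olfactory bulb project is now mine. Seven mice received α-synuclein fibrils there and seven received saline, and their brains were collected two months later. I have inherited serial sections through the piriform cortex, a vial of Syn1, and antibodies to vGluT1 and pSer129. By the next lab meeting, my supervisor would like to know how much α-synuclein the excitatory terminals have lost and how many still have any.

I need to order one more antibody before starting. The protein should be aggregating in these brains, and Syn1's target, residues 91–99, could get tucked away against the fibril core. I would then mistake unreachable protein for missing protein. Syn9027, which binds out at 130–140, gives me a cross-check.

That means three adjacent series per mouse: Syn1 with vGluT1, Syn9027 with vGluT1, and pSer129 separately to avoid competition. I'll let vGluT1 define the terminals and their density. From background-corrected mouse averages, I'll get each antibody's loss as 100 × (1 − fibril mean / saline mean). Those two numbers go on my first slide, and I'll argue for depletion if both signals drop.

"How many still have any" is the shakier question, since similar dimming can yield wildly different counts. I'll lock each cutoff to that antibody's negative control, check that the saline fractions match, and then try other cutoffs. Loss that appears only with Syn1 won't count as empty terminals. I'll call it possible masking, because that explanation isn't established and affinity could matter too.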